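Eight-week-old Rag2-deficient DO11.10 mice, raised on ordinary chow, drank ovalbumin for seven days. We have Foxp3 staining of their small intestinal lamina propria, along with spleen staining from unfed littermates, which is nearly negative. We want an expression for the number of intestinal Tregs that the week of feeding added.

The baseline comes from spleen, but the readout comes from gut. There, cross-reactive food or microbial antigens probably induce Tregs without ovalbumin, sometimes exceeding wild-type percentages despite no thymic output.

Let B be this diet-sensitive background count and A the net addition. Fed gut contains F = B + A, so A = F − B. Assuming B is zero inflates A by B.

Helios, Neuropilin-1 and demethylation cannot supply B, and misleadingly suggest thymic origin. Laboratories' findings differ, so measure B yourself in unfed littermates, matching tissue and diet.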